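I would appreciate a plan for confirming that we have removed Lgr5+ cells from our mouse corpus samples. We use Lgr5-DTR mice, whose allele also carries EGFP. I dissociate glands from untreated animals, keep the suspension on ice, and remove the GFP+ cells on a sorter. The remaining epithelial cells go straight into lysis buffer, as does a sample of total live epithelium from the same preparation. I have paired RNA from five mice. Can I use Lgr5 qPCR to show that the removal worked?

Yes, Lgr5 qPCR suits this experiment. It becomes unreliable when chief cells are killed over several days in a living mouse. Stromal Rspo3 then rises and apparently induces enough Lgr5 in survivors to conceal the loss, so ablation has to be judged by counting cells stained for gastric intrinsic factor. Reports of that effect differ among labs, and you should check it against such counts if you later give toxin.

Your animals were untreated, and the cells were separated cold and lysed at once. The remaining cells never spent time in an injured gland, so you can analyze them in the ordinary way.

1. Check RNA quality, treat with DNase, and reverse transcribe equal amounts from each depleted sample and its matching total epithelium.
2. Confirm that the Lgr5 primers give a single product and amplify at close to 100% efficiency. Choose two reference genes that are stable across the fractions.
3. Run both members of each pair on the same plate in technical triplicate. Include controls without template and without reverse transcriptase.
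4. Calculate ΔCt for each sample by subtracting the mean reference Ct from the Lgr5 Ct.
5. Calculate ΔΔCt as the depleted sample's ΔCt minus that of its paired total sample. The relative expression remaining is 2^−ΔΔCt, and the fractional reduction is 1 − 2^−ΔΔCt.
6. Plot all five pairs and do the statistics on paired ΔCt values, treating the mouse as the replicate. If a depleted sample falls below the quantifiable range, report its reduction as a lower bound.

A large, consistent decrease supports successful removal. If Lgr5 barely changes, take that as a sign that expressing cells remain in the collected fraction. Dim GFP+ cells may have slipped through, so review the gate against cells from a wild-type littermate and reanalyze a little of the sorted material next time.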